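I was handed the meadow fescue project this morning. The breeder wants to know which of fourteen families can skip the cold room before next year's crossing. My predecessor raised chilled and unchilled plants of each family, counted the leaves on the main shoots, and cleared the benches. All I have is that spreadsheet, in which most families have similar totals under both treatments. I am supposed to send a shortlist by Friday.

What the breeder needs is panicles, and nobody recorded any. Could leaf totals stand in for them? They do in winter cereals, but in timothy they often stay flat even when cold is essential for heading. I don't know which pattern fescue follows, so I must validate the counts against heading. On Friday I will list the flat families as undetermined.

For the rerun I'll borrow timothy conditions as a starting point. I'll give vegetative plants, including known checks, 0, 2, 10, 12 or 15 weeks at 4–6 °C in short days, timed to finish together. Then I'll grow them at 15–20 °C in 16 h days for about 100 days, logging heading dates and every plant that fails to head. I'll score main and side tillers separately as vegetative, elongating or generative, and count leaves alongside.

A family can skip the cold only if its unchilled plants head just as quickly and completely, and do so again in a repeat. I must attach the daylength to that advice, since northern timothy can need cold at 16 h yet flower without it at 20 h.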